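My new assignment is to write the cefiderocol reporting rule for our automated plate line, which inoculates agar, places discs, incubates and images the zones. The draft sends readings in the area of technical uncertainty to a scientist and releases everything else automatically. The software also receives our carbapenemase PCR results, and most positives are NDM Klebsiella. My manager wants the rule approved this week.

I will make the rule hold every uncertain or resistant cefiderocol zone from metallo-β-lactamase-producing Enterobacterales and order iron-depleted broth microdilution. Only clearly susceptible zones will be released automatically. The draft assumes that small zones are reliable, yet in these organisms many are falsely resistant, and better imaging cannot fix what happens in the agar. The broth result will set the category, with ≤2 mg/L susceptible under current breakpoints. Evidence across disc and agar brands is thin, so I will relax the hold only if paired testing on our own line supports it.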